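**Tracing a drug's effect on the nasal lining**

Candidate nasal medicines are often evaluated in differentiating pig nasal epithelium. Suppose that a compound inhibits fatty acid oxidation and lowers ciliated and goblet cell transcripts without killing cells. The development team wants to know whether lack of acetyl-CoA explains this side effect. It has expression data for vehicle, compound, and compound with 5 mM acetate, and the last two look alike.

A quick reading would dismiss acetyl-CoA shortage, although these data cannot exclude it. Acetate and citrate are each capable of suppressing airway differentiation at 5 mM, even in pH-corrected medium. The cause may be feedback inhibition of fatty acid oxidation, but this is unproven. A supplement can thus refill the pool and still leave the tissue immature. Because the evidence is sparse and comes from mice, the effect must be checked in each new system.

Begin with four parallel treatments in at least three independent cultures, balanced for sodium and pH. Include a day 0 sample to establish normal induction. Let V, I, S, and B denote mean log expression with vehicle, inhibitor, supplement alone, and both.

Inspect S before anything else. Fractional rescue equals (B − I)/(V − I), and its expected ceiling is about (S − I)/(V − I). If acetate alone lowers expression as far as the drug does, the ceiling is zero and the experiment is uninformative. Dilute the supplement until it spares differentiation, repeat the rescue, and only afterward measure acetyl-CoA. There may be no dose that is both harmless and effective.

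Next, try to create the shortage in the absence of the drug. From the onset of differentiation, block the citrate exporter SLC25A1 with 2 mM benzenetricarboxylate and, separately, ATP citrate lyase with 60 µM SB204990. These starting concentrations are unvalidated. Score mature cells at about day 10, provided that controls have matured.

Such blockade can diminish ciliation, but it has not done so in every laboratory, and ACSS2 can maintain supply from acetate. A negative result therefore requires evidence of depletion, such as reduced histone acetylation, and an attempt with knockdown or BMS-303141.

Poor differentiation in otherwise healthy tissue is compatible with cytosolic shortage. Normal differentiation despite depletion weighs against it and directs attention to other outputs, including protein glycosylation. Neither finding addresses mitochondrial acetyl-CoA.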